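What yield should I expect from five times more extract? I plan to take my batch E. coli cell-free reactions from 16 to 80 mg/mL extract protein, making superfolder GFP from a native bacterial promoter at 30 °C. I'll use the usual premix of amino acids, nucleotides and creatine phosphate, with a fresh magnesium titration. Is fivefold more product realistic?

Best answer: You're multiplying the working material while keeping supplies that were tuned for much less of it. The best level of one ingredient can depend on the amount of another, so a change like this can leave a good recipe far from its optimum.

In this system the nucleoside triphosphates (NTPs) fall out of step, for reasons that aren't settled. Expect yield to drop, perhaps to a fifth of what you get now. Magnesium alone is unlikely to rescue it, and you could easily conclude that your concentrated extract is damaged.

The NTP optimum rises with extract concentration, even though high NTPs inhibit ordinary reactions. Take them out of the premix, and define 1× as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Test 1×, 2× and 3× at both extract concentrations, starting near 14 mM added magnesium for 2×, then retune magnesium around the winner. Expect recovery toward your present yield, with little gain beyond it.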